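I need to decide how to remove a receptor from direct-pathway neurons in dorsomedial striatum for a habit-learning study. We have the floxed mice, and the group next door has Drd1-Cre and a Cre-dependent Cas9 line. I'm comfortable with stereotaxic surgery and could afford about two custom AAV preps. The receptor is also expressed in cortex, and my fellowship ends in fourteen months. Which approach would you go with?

I would use Drd1-Cre crossed to the Cas9 line and inject guide AAV into adult dorsomedial striatum. The injection spares cortex, but cell specificity needs checking. GENSAT Drd1-Cre can remove a floxed gene's mRNA from many accumbens D2 neurons too, possibly through developmental Cre expression, which could also switch Cas9 on permanently. This may not apply to your allele or region. Crossing Drd1-Cre to your floxed mice risks cortical and developmental deletion, while ordinary AAV-Cre would hit both pathways.

1. In months one to three, breed double carriers and screen three or four guides against early shared coding exons in Cas9-expressing mouse cells. Before ordering virus, co-label Cas9, Drd1 and Drd2 in double carriers.
2. Spend one prep on the best two guides in a single vector with a Cre-dependent fluorophore, and the other on a matched control targeting a neutral locus.
3. In months four to six, pilot 300 to 500 nl per side at a few times 10^12 vg/ml, near AP +0.7, ML ±1.5 and DV −2.8 mm from bregma. Leave the needle for ten minutes to limit cortical reflux.
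4. After four to six weeks, measure protein or function and sequence sorted nuclei, comparing both D1 and D2 cells with those of Cre-negative mice. Edited mRNA can persist, so in situ hybridization may mislead.
5. Run behavior in months seven to eleven, having established your devaluation protocol during breeding.

The main drawback is mosaic editing. If guides screen poorly or many D2 cells express Cas9, spend the preps instead on retrograde Flp for substantia nigra reticulata and Flp-dependent Cre for striatum in your floxed mice. That needs no crossing, but coverage is partial and you must check for leaky Cre.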